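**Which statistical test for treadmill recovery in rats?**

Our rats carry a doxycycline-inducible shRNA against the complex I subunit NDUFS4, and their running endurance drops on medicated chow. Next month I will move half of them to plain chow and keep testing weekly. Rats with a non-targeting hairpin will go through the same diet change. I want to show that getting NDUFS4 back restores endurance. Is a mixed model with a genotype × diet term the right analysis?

**Best answer**

Keep the rats on doxycycline and restore NDUFS4 with an AAV carrying cDNA recoded to escape the hairpin. Pilot the dose to approach normal expression in affected tissues without overloading the heart. Then randomize impaired rats, balanced for endurance, to that vector or empty vector. Build your model around this contrast, with plain chow as a comparison arm.

Doxycycline inhibits mitochondrial translation, and rats short of complex I may suffer at a dose that healthy rats tolerate. Changing chow removes that stress while releasing the knockdown. Your non-targeting rats lack the vulnerability, so either explanation predicts a genotype × diet interaction.

Better running with the vector supports rescue by NDUFS4. Better running only on plain chow, particularly before the protein returns, implicates the drug. Measure tissue protein early as well as at the end, and check delivery, overexpression and neuron loss before accepting a failed rescue.

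Evidence for this sensitivity is thin and varies between labs. You can check it by giving doxycycline to rats made deficient another way.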